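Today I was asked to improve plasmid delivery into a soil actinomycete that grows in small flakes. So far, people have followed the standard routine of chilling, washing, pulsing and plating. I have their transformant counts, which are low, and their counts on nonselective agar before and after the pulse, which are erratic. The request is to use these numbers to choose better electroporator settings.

A colony can come from one cell or from a whole clump, so all these counts depend on how well the suspension was dispersed. I cannot treat the survival figures as a clean guide to voltage. Clumping probably also lowers transformation by hiding cells from DNA and making their exposure to the field unequal.

This organism already tends to stick together, and ice-cold washes may worsen that. My first variable will therefore be wash temperature, with the pulse held fixed.

I will take one culture and wash half cold and half at bench temperature, using water three times and 10% glycerol once. After checking both microscopically, I will bring them to equal density and cool them equally just before pulsing. My readout is transformants per microgram, calculated as colonies/(µg DNA × fraction plated), backed by a DNA-free control and PCR.

The warmer route may give considerably more transformants, but the support is too slight to promise a particular gain. Separately grown cultures will show whether it holds here. The settings can wait until then.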